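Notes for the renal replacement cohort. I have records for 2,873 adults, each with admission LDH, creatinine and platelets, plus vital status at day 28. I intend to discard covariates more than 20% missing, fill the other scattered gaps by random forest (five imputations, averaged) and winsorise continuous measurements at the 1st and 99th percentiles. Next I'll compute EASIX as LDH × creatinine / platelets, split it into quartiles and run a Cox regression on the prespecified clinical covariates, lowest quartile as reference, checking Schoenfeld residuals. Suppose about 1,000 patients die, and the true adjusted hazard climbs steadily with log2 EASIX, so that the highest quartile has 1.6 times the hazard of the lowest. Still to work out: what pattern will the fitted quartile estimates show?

If the fitted pattern were wrong despite satisfactory Schoenfeld residuals, the cause would probably lie in preprocessing, which those residuals do not test. Winsorising could misclassify patients, since capping LDH, creatinine or platelets changes their ratio. Yet only about 2% of each component is altered, and capped values remain extreme, so few patients will cross a quartile boundary. Flattening the gradient would require widespread reassignment.

Covariate handling could also leave hidden confounding. Averaging imputations understates uncertainty, and discarding an important confounder would weaken adjustment. However, EASIX and outcome are observed for everyone, the remaining gaps are scattered, and nothing suggests that a major confounder will be lost. A small shift is much likelier than a manufactured or reversed trend.

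The estimates should therefore rise across quartiles, with hazard ratios of roughly 1, 1.15, 1.3 and 1.6, the middle values depending on the EASIX distribution. About 1,000 deaths give a standard error of roughly 0.09 to 0.10 for each log hazard ratio, so the top quartile's 95% interval should be around 1.3 to 1.9. The second quartile may be indistinguishable from the reference, and neighbouring estimates could swap by chance, but the overall upward trend should be clear.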